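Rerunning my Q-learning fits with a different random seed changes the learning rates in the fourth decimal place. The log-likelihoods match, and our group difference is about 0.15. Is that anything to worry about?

No, that's nothing to worry about. Different starting points make the optimiser stop at very slightly different places within its tolerance, and matching log-likelihoods indicate that it's reaching the same solution. Your group difference is roughly a thousand times larger than the wobble, so there's no need to tighten anything.

For the write-up:

- Fix and record a seed so that the numbers reproduce exactly.
- Keep the best fit from several starts per subject, with 10 to 20 usually being plenty.
- Report learning rates to two or three decimal places, and give the group difference with a confidence interval, since variation between subjects is the uncertainty that matters.

Go ahead with the group comparison using the fits you have.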